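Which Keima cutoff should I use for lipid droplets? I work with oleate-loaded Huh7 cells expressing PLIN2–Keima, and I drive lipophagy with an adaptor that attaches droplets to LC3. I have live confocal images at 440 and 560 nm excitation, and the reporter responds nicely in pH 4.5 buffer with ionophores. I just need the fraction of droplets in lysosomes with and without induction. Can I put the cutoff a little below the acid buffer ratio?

That could discard much of your effect. Lysosomes forced to take up lipid can become less acidic, so the undercount may be worst where delivery is greatest. With a pKa near 6.5, Keima is about 99% in its acidic form at pH 4.5, 76% at pH 6 and 50% at pH 6.5. Your buffer overrides this difference. Steps 3 and 4 matter most.

1. Use an adaptor that cannot bind LC3, at matched expression, as your control. Perilipin-derived domains can increase lipid storage by themselves.
2. Segment on the sum of both channels and compute background-corrected I560/I440. Take the 99th percentile in neutralized cells as a common cutoff, and plot whole distributions.
3. Locate droplets without relying on pH. Add spectrally separate neutral lipid and LAMP1 labels, and score complete enclosure in z-stacks for every condition. Don't demand LysoTracker staining, since it also needs acidity.
4. In each condition, measure the fraction above the cutoff for enclosed droplets (s), free droplets (b) and all droplets (p). If f is the fraction inside, p = fs + (1 − f)b, giving f = (p − b)/(s − b). This becomes unstable as s approaches b, so use enclosure counts then. Without enclosure data, claim only an acidified fraction.
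5. Run a clamp series from pH 4.5 to 7.5 and compare the pH around enclosed droplets between conditions. Avoid brightness corrections that assume pH 4.5. Starvation won't settle the matter, because it boosts both autophagy and acidification.
6. Test for lysosomal exocytosis. Stain unpermeabilized cells for LAMP1, and assay triglyceride in cells and serum-free medium after about six hours. TRPML1 or SYT7 knockout should remove the induced secretion. If cargo leaves, f understates cumulative delivery.

The size of the undercount is unmeasured. The evidence is mainly from synthetic tethers and uncalibrated dyes, and may not apply to basal lipophagy. If your s is high in every condition, a simple cutoff is fine.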